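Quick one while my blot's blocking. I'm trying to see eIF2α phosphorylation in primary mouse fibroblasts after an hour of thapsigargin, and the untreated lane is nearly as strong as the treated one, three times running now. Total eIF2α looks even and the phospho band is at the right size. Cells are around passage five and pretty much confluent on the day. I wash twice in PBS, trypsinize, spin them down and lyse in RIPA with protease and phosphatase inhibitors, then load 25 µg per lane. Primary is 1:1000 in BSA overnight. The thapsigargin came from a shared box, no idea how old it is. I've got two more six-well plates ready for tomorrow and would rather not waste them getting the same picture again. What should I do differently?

Skip the trypsin and lyse directly in the well. Detaching and spinning cells can raise eIF2α phosphorylation within minutes, so your harvest is probably stressing both samples. Put the plate on ice, rinse once quickly with cold PBS, and scrape into about 100 µl of cold RIPA with fresh inhibitors. Hot SDS sample buffer works too.

Confluence and spent medium also raise the baseline. Aim for 70 to 80%, splitting one plate today if necessary, and feed with warm complete medium two to three hours before treating.

The thapsigargin could also be dead, so get a fresh aliquot if you can. On one plate, run duplicate wells of DMSO, 1 µM thapsigargin for an hour, and 2 mM fresh DTT for 30 to 60 minutes. Lyse one set directly and trypsinize the other. A lower baseline with direct lysis implicates the harvest, while a response to DTT alone implicates the drug. Save the second plate until you know.

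Load 10 to 15 µg and keep exposures short, since saturation can hide a real two- or threefold rise. Try that shorter exposure on today's blot too. If the lanes still match, check for the PERK mobility shift, or ATF4 at four hours, and go back to earlier-passage cells, as mouse fibroblasts can be senescing by passage five.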